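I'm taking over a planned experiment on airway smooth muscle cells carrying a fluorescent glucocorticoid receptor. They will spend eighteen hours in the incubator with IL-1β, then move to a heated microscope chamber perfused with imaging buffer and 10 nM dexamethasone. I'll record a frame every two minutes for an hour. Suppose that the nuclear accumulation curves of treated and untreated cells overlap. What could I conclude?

The cells are conditioned in one solution and examined in another, and the agent I care about is only in the first. I would be relying on them to remember it. A long exposure makes that feel safe, but the time needed to establish a change doesn't fix how long it survives unsupported.

In my case the perfusion will flush away the IL-1β as recording begins. Any inhibition that needs a continuing signal would be underestimated, and I might write that smooth muscle is unaffected by the cytokine. Overlapping curves would really show only that I can't detect an effect after withdrawal.

Lung epithelial cells give me reason to take this seriously. There, overnight IL-1β reduces dexamethasone-driven nuclear receptor by roughly 30%, provided that it stays for the steroid hour. Pretreatment or co-treatment alone makes no detectable difference. With the mechanism unknown, I can't assume that muscle behaves alike, or borrow that number.

I'll prepare two perfusion reservoirs, one with steroid alone and one that also has IL-1β at the overnight concentration. Pretreated and untreated cells will each be run with both, at the same flow, alongside vehicle and cytokine-only controls. If withdrawal masks inhibition, the curve should drop for pretreated cells that keep receiving IL-1β. Only if that curve also overlaps will I report no detectable inhibition at this dose.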